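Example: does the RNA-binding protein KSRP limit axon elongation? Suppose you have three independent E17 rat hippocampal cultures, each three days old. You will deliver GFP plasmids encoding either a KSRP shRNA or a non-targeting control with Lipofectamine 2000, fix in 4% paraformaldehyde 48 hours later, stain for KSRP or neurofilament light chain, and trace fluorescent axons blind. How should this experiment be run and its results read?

Your comparison hinges on the two plasmids differing only in their effect on KSRP. An shRNA can also repress transcripts that match its seed sequence, and a non-targeting hairpin has a different seed, so it controls for transfection and hairpin load but not for those targets. To mislead you, that repression would have to alter axon growth appreciably within two days. This is plausible for any single hairpin, but nonspecific damage tends to stunt neurons, whereas your hypothesis predicts longer axons. Longer axons on healthy cells would therefore most likely reflect KSRP loss, and a rescue would make that attribution firm.

Timing also limits the size of the effect. Axons have already started growing at three days, and existing KSRP must turn over before the hairpin can act, so only part of the final length reflects growth under knockdown. That should shrink a difference without reversing it. Your KSRP staining will show whether 48 hours was enough.

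Run the experiment as planned, splitting each culture between the plasmids at equal DNA doses. Quantify KSRP in GFP-positive cells against untransfected neighbours and control transfectants. Trace the whole GFP-filled axon of well-separated neurons, using neurofilament and morphology to identify it, and stitch fields so that the longest axons are not excluded. Roughly 30 neurons per condition per culture is a reasonable target, giving three paired culture means. If possible, include an arm with shRNA-resistant KSRP expressed near normal levels, since overexpression could shorten axons by itself, or use a second independent hairpin.

Reduced KSRP with consistently longer axons supports the conclusion that KSRP limits elongation. Unchanged length with good knockdown means no detectable effect in this window, while unchanged length with poor knockdown is uninformative. Shorter axons would need the rescue before you credited KSRP with promoting growth.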